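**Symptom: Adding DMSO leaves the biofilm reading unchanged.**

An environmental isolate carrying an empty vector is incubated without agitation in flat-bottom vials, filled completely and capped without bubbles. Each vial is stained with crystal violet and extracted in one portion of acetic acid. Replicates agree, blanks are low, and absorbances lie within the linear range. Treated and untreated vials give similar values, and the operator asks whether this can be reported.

**Action:** Report the result. Unchanged totals are suspect when a thick air–liquid ring, sometimes boosted by an empty plasmid, overwhelms a change in the bottom film. These vials have no air–liquid boundary at which such a ring could grow, so one extraction is appropriate.

Subtract the blanks, divide treated by untreated values for each independent culture, and give the average ratio with a confidence interval. State that DMSO produced no detectable increase in attached biomass for this vector-bearing strain under these conditions.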